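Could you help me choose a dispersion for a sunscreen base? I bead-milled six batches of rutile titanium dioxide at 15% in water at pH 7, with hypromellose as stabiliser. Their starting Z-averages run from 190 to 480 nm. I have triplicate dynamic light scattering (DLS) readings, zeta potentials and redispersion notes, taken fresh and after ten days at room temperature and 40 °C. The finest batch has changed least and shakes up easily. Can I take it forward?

Yes, your measurements support that choice. The finest batch deserves suspicion when a crystalline solid dissolves appreciably in its vehicle. Small particles then dissolve and feed sparse needles that DLS can miss, so microscopy has to precede any ranking. Rutile is effectively insoluble in neutral water at these temperatures, which closes that route. Your concerns are aggregation and caking, and you have measured the right things for them.

Finish the comparison in the usual way.

1. Check that all samples were redispersed and diluted identically, at matching pH and ionic strength.
2. Calculate each batch's percentage size change as 100 × (stored − fresh)/fresh, separately for each temperature, and compare it with the scatter among replicates.
3. Set aside batches with rising polydispersity, a marked drift in zeta potential or sediment that resists shaking.
4. Choose the finest remaining batch that suits the product.

Then make that batch again and test it in the sunscreen base, where salts and emulsifiers may alter aggregation. Ten days is enough for a shortlist, but shelf life needs longer storage.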